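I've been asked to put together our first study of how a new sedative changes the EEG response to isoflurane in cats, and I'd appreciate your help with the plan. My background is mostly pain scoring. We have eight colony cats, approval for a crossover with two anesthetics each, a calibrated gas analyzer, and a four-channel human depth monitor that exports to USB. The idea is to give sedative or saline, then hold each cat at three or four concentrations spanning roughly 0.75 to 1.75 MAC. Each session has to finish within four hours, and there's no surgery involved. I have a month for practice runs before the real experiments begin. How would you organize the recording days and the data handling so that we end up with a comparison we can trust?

I'd compare each cat with itself at identical end-tidal concentrations, using raw EEG, since the human index isn't validated in cats.

1. Use the practice month to rehearse a full session and confirm the export contains usable waveforms. Fix needle positions and display settings, which can affect exports.
2. Randomize four cats to sedative first, with two weeks' washout.
3. Standardize the time from dosing, induce with isoflurane, and use four ascending steps, each with 15 minutes' equilibration and 10 minutes' recording.
4. Control temperature, CO2 and blood pressure. Lower the top step if pilots show hypotension or continuous suppression.
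5. Synchronize clocks, log events, back up untouched files and review traces the same day. Don't discard stretches on artifact flags alone, or you could lose the deepest periods. SedLine sometimes flags suppressed EEG in dogs, so check in your pilots whether your monitor does this in cats.
6. Prespecify one outcome, such as percentage of time suppressed, score it blind, and model treatment, concentration and period, with cat as a random effect.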